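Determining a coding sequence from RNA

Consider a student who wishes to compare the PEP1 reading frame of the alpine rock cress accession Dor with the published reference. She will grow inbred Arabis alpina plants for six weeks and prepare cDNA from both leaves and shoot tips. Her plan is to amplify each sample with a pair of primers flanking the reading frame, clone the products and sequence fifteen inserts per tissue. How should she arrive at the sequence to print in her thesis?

Inbreeding removes most differences between alleles, but it leaves duplications intact. In Dor, two copies of PEP1 exon 1 lie several kilobases apart, and each is spliced to the same downstream exons. Which of the resulting coding sequences dominates a set of clones depends on the 5′ UTR primer. One primer mainly yields a variant that forms about a quarter of the transcripts in vegetative apices and just a few percent in leaves, possibly because an insertion impedes amplification of the other form or because most of its transcripts lack the primer site. A majority vote could thus discard the principal transcript, however many inserts were read.

The essential step is to vary the forward primer. For each cDNA, the student should prepare two reactions that share a reverse primer and differ only in the forward one. The first position to try for the new primer is directly upstream of the start codon, a site both transcripts are likely to include.

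She should sequence each product without cloning, priming in a shared exon and reading back across the first codons. At an unfamiliar locus, clean and matching traces would justify provisional acceptance. In Dor she should expect disagreement or mixed peaks, and go on to clone both products and tabulate them separately. Rare inserts must be kept, above all those with a distinctive UTR. The chance of finding a form of frequency p among n clones is 1 − (1 − p)^n, so reaching 95% for a form at one in ten requires 29 clones.

Since alternative splicing can also produce mixed peaks, each form must be traced to its origin. Sequencing the genomic locus with about 10 kb of upstream DNA is one way to do so. For relative abundance, an option is 5′ RACE from a shared exon, performed on each tissue separately.

Her thesis should present both coding sequences, each assigned to its own copy of exon 1.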